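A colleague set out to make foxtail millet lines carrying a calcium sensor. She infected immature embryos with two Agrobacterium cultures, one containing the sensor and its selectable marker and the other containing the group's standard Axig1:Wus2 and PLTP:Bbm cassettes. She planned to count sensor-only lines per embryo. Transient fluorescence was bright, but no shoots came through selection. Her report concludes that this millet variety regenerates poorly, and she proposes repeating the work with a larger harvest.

**Review.** The report blames the variety too soon. The first thing to examine is the promoter on Wus2.

The standard cassettes were designed to share a T-DNA with the gene of interest, where modest WUS production inside the regenerating cell is enough. Her desired lines must instead arise from sensor-only cells, helped by WUS from other cells. Axig1 is probably too weak for that task, and having PLTP on Bbm is unlikely to rescue it. Bright fluorescence establishes delivery only, so good delivery without shoots fits this diagnosis.

I recommend postponing the larger harvest and obtaining a vector with PLTP driving each morphogene. She should split one embryo batch between the old and new vectors, using nine parts sensor culture to one part morphogene culture, identical selection and single-culture controls. This check matters because the explanation is unproven and comes from other cereals.

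She should then exclude escapes and morphogene carriers by PCR, merge siblings with matching T-DNA junctions, and divide the remaining events by embryos infected. That rate, rather than a sorghum figure, should determine the next harvest.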